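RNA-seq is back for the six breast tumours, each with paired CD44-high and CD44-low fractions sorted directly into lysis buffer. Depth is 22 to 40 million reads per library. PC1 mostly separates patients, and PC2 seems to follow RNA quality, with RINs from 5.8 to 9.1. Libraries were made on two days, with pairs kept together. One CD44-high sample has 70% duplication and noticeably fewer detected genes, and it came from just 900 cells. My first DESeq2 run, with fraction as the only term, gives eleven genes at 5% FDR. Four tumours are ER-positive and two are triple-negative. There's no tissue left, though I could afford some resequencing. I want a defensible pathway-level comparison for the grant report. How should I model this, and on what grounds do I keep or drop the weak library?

Use a paired model, with design ~ patient + fraction. Your first run left the patient differences on PC1 in the residual variance, which probably explains the short gene list. Patient already absorbs library day and subtype, so leave both out. Plot RIN by fraction, and if it differs appreciably within pairs, add it in a sensitivity analysis. If one fraction is consistently more degraded, report that as a confound.

I expect the 900-cell library should go, because high duplication with fewer detected genes suggests low complexity. Decide on technical grounds before looking at pathways. Downsample all libraries to equal depth, then compare detected genes, saturation curves, exonic mapping and gene-body coverage. Drop it if it plateaus well below the others and loses moderately expressed genes that they all detect. Duplication alone isn't sufficient. Its partner then adds nothing to the paired contrast, so analyse five pairs and show all six as a sensitivity check.

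Resequencing only helps if that saturation curve is still climbing. Otherwise you'll reread the same molecules, and your other libraries are deep enough.

Keep genes with at least ten counts in five samples, rank them all by Wald statistic, and run fgsea against Hallmark plus a few stem and EMT signatures chosen beforehand. Confirm with camera on a paired limma-voom model, since it accounts for correlation between genes, which makes preranked results optimistic. If the weak library is borderline, voomWithQualityWeights lets you keep it with less influence.

Report enrichment scores, FDRs and per-patient differences in pathway score, emphasising pathways that keep their direction when each patient is left out. Colour by subtype, but keep that descriptive with at most two triple-negative tumours.

Before writing up an EMT signal, check PTPRC, PECAM1, COL1A1 and DCN. Leukocytes and fibroblasts express plenty of CD44, and modest contamination can look convincingly stem-like.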